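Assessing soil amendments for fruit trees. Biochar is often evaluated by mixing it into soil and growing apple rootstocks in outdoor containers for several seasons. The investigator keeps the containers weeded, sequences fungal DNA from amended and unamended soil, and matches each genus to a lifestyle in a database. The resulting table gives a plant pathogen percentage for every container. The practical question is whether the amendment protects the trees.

A pathogen percentage combines fungi with very different hosts. Containers left outside acquire mosses that ordinary weeding misses, and their parasites enter the same sum as those of apple. An amendment that suppresses one abundant moss parasite can therefore appear to protect trees. Treeless controls cannot resolve this, since a fungus may be missing from them simply because they are sunnier or drier.

The remedy begins with calculating, for each taxon:

Contribution = treatment difference in its mean relative abundance ÷ treatment difference for the whole guild.

A value near one means that the taxon accounts for nearly all the net change. Confirm the identity and host range of each major contributor. Then repeat the abundance and diversity comparisons with the dominant taxon omitted, and with specialists on other plants omitted, presenting every estimate.

A decline in apple pathogens, whether one or several, justifies testing for protection. A decline confined to another plant's parasite does not. How often mosses mislead in this way is unknown, so verify a suspected host by recording cover and examining moss and tree tissues separately.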